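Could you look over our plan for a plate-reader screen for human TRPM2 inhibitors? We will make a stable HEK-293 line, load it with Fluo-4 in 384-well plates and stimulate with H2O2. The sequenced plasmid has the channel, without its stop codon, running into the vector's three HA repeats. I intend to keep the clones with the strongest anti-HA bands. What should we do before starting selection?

Change the plasmid first. Three HA copies on the C-terminus of human TRPM2 nearly abolish the H2O2 response your screen depends on, and they strongly reduce ADP-ribose currents. The protein still reaches the surface at the expected size, so your brightest bands could come from clones with almost no assay window.

1. Use mutagenesis to place a stop codon immediately after the first HA repeat. Shortening the tag this way largely restores function.
2. Sequence the junction, confirming that one copy is in frame and the other two lie beyond the stop.
3. Transiently transfect the new plasmid alongside untagged TRPM2 and a mock control, and compare their H2O2 responses on one plate.
4. Check that anti-HA detects the shorter tag. If the band is faint, load more lysate or optimize the antibody conditions, keeping just one copy.
5. Begin selection, and choose clones by calcium response as well as expression.

The evidence for recovery comes from calcium imaging and only a few recordings. Full wild-type behavior is unproven, so confirm your hits on the untagged channel.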